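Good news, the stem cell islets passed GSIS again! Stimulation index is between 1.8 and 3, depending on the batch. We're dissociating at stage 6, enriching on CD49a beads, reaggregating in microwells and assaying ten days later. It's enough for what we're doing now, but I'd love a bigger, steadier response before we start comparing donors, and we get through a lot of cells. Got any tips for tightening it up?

An index of 1.8 to 3 is respectable for stem cell islets, and my best bet for improving it is longer maturation at physiological glucose. I'd work in this order.

1. Check the raw insulin values from your existing runs. High basal secretion in weaker batches points to immaturity, stress or carryover, while normal basal with a low peak points to poor glucose sensing or low content.

2. Split a batch and assay at ten days and at three to four weeks after reaggregation. Use about 5.5 mM glucose, and try dropping the ALK5 inhibitor if it's still present, since it can blunt secretion.

3. Tighten the assay. Preincubate for one to two hours in 2.8 mM glucose KRB with 0.1 to 0.2% BSA, wash thoroughly, then run equal 30 to 60 minute steps of 2.8 mM glucose, 16.7 mM glucose and 30 mM KCl on the same clusters. Strong KCl with weak glucose responses suggests metabolic immaturity, whereas weakness in both suggests poor content or health.

4. Fix cluster size at roughly 100 to 150 µm, starting with about 1,000 cells per microwell, to avoid hypoxic cores.

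5. Count cells after dissociation, the column and reaggregation to find your biggest loss. Gentler digestion with DNase and 10 µM Y-27632 for the first day often helps. If the column is responsible, compare unsorted reaggregates, which may suffice for batches already rich in beta cells.

6. Shrink the assay to about ten matched clusters per well in four replicates, using 96-well plates. Human insulin ELISAs usually have sensitivity to spare, and you can lyse those same clusters for insulin content and DNA.

For the donor comparison, lock the protocol, use at least three independent differentiations per donor, and include one reference line in every round. Record the C-peptide/NKX6.1 double-positive fraction, and report absolute secretion alongside the index, because small basal shifts can masquerade as donor differences.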